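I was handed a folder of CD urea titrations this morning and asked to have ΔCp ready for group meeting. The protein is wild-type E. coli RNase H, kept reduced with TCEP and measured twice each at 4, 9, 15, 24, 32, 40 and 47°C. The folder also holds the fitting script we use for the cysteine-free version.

Running that script on everything would probably give me too low a number. Wild-type apparent ΔG flattens out under 15°C, which takes curvature out of the fit. That behavior hinges on a single cysteine, so our usual construct wouldn't have warned us, and TCEP doesn't cure it.

I'll fit Gibbs-Helmholtz to 15–47°C and project down to 4 and 9°C. If both lie higher than scatter and projection error can explain, I'll show them as excluded. Then I'll slide the cutoff to see whether ΔCp holds steady once they're gone.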